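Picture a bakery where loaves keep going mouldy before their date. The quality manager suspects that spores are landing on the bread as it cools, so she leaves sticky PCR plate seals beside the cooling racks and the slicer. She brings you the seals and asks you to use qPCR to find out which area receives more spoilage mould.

Bead-beat the seal itself. Fold a small strip loosely, put it in lysis buffer with the beads, and extract as usual. You should recover roughly what those spores would give without any film. You may be tempted to soak them off with acetone or ethanol and extract the dried residue, but that can erase your whole signal. The one condition is that the glue must survive beating. Few materials have been checked, so spike a spare seal, beat it, look for clumps, and compare its yield with that of spores alone.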